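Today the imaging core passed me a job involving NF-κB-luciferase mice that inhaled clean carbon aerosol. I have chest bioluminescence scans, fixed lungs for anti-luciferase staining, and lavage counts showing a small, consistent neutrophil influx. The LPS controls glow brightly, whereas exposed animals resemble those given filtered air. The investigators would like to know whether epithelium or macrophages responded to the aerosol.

Those neutrophils tell me something responded. Like GFP staining, these readouts could miss mild activation everywhere while still detecting LPS. I have not established that for this line, so I will check it against transcripts. I will request fresh lungs at the transcriptional peak, plus earlier macrophages, and purify type II cells and macrophages free of neutrophils. My deciding assay will be qPCR for Cxcl1, Cxcl5, Tnf and Nfkbia against matching fractions from air controls. Reproducible induction of several genes counts even if scans and sections stay dark.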